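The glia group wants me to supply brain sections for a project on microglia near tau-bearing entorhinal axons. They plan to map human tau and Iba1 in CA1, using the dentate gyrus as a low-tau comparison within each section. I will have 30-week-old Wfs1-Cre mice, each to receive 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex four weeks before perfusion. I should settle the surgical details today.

Their comparison region will be low in tau only if I get the depth right, because the Cre line alone won't protect it. DV −3.7 mm delivers tau to the dentate and weakens CA1 labeling, eroding the contrast they need. DV −3.3 gives strong CA1 signal and mostly spares the dentate. I will use −3.3, at AP −4.85 and ML +3.45 mm from bregma, after piloting both depths with a reporter in a few mice. The remaining surgeries will wait until four-week human tau staining confirms that contrast.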